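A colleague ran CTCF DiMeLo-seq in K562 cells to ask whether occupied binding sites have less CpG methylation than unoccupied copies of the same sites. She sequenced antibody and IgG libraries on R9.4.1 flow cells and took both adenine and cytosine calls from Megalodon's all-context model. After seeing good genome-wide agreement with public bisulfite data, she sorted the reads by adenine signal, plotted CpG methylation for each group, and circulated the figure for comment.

The CpGs need calling again before this figure can be interpreted. Sorting reads by 6mA also sorts them by the reliability of their CpG calls, because this Megalodon model copes poorly with the current shifts that 6mA causes. Under very dense labelling it can approach guessing, although the loss in cells is milder. Her genome-wide check mostly reflects sparsely labelled DNA.

She should use Nanopolish or nanoHiMe, whose hidden Markov models remain accurate beside 6mA. With Guppy high-accuracy reads aligned by minimap2, the Nanopolish commands are `nanopolish index` and `nanopolish call-methylation`. The methylated fraction is the number of calls with log-likelihood ratio ≥ 1.5, divided by that number plus those ≤ −1.5.

Occupancy should come from a separate nanoHiMe analysis of roughly 50-bp windows, thresholded against IgG and linked to CpGs by read and position.

Support for this advice is narrow and does not predict which way her plot will move. She should examine signed differences and correlations with bisulfite at CTCF peaks and away from them.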